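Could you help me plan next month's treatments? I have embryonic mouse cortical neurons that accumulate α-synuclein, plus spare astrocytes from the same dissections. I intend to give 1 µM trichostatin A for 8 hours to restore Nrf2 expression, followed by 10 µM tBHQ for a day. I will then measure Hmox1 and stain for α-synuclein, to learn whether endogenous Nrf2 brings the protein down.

Settle the activator first. tBHQ can raise Hmox1 yet leave α-synuclein untouched, perhaps because it adds oxidative stress.

1. Treat your astrocytes and astrocyte-free neurons separately for 8 hours with 1, 10 and 50 µM tBHQ or 5, 50 and 250 nM CDDO-TFEA.
2. Match the compounds for Nrf2 activation using astrocyte Srxn1.
3. Among matched, effective doses, reject any that induces the stress gene Jun in neurons or kills them by 24–48 hours.
4. Use what passes after your trichostatin A step. This will probably be 250 nM CDDO-TFEA, which does reduce α-synuclein after that pretreatment.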